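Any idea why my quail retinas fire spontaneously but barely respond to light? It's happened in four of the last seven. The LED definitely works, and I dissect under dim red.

My best bet is spreading depression during dissection. Bird retina is very prone to it, and can be left spiking with poor light responses. Watch under infrared for a milky front creeping from a corner, fold or forceps mark. To prevent it, make few, clean cuts in cool saline with magnesium raised to about 5 to 10 mM, then wash for 30 minutes in normal solution before testing. Cut a rounded, unnotched piece from an area that has never folded, since corners tend to start waves even in high magnesium in chick, and probably in quail too.

Next is photoreceptor damage, since outer segments tear easily when peeled from the pigment epithelium. Dark adapt for an hour and peel gently, or leave the epithelium attached. Your red light may also contribute, because quail see red well, so switch to infrared.

Third is hypoxia, especially if responses start well and fade. This thick, avascular retina needs small pieces and about 4 to 6 mL/min of well carbogenated medium.

The quickest test is to record the ERG to a bright flash, with your high-pass filter lowered to about 0.1 Hz. No a-wave points to damaged or bleached photoreceptors, an a-wave without a b-wave suggests spreading depression or hypoxia, and a normal ERG suggests poor ganglion cell contact or health.

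Keep the second eyecup dark and oxygenated as a spare. If isolated pieces keep failing, record its ERG intact, since a good response there implicates your peeling, trimming or mounting.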